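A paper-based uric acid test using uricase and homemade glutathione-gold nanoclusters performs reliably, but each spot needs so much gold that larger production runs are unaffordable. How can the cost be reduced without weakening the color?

Your best bet is to get more color from each microgram of gold, starting with the synthesis. Glutathione clusters grown near pH 10 can oxidize TMB many times faster than those grown without base, near pH 2. Unless you already do this, bring 2 mM HAuCl₄ and 3 mM glutathione to pH 10 with about seven equivalents of NaOH per gold, then heat at 70 °C for 24 hours. The gain may be smaller on paper with so little peroxide, so compare old and new batches on strips at equal gold.

The readout pH is a separate choice. Uricase prefers about pH 8.5, whereas the clusters, assuming you use TMB, work best near pH 3 to 4. If both share a spot, you're probably compensating with gold.

Put the uricase on one pad in weak buffer, around 10 mM borate, and the clusters and TMB on another, dried with 100 to 200 mM citrate at pH 4. Let the sample react for five to ten minutes, then fold the pads together. Try a half, a quarter and an eighth of your present loading.

Next, shrink the detection zone. Going from 6 mm to 3 mm across uses a quarter of the gold at the same surface density. Apply the clusters in small droplets, drying between them, and try a coat of about 0.1% chitosan to keep the color from washing to the rim. Thinner paper helps too, because color deep in the sheet is largely invisible. Raising the TMB or reading a few minutes later may buy a further cut, provided the blanks stay pale.

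Purify the clusters on a 3 kDa filter if you don't already. Leftover glutathione consumes peroxide and bleaches oxidized TMB, so a washed batch may need much less gold. Comparing washed and unwashed clusters at equal gold will tell you in an afternoon.

If the test doesn't have to use gold, HRP is probably the biggest saving of all. It's far more active at these low peroxide levels, and you can dry it with a few percent trehalose alongside the uricase, which already limits your storage conditions. Prussian blue is a cheap inorganic alternative, though its own color adds background.

Before scaling up, compare the cheaper version with your current strips in real samples, especially at low uric acid and after storage, since excess catalyst can hide aging.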